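Dear student,

A sign that identifies one thing in familiar conditions may be shared by others in unfamiliar ones. Pinkness usually tells a botanist that a root nodule holds symbiotic bacteria. Give chickpeas cytokinin, however, and they can grow bacteria-free lookalikes that turn pink too, through an unidentified pigment. Scoring by colour then overstates infection. Keep that in mind for your experiment.

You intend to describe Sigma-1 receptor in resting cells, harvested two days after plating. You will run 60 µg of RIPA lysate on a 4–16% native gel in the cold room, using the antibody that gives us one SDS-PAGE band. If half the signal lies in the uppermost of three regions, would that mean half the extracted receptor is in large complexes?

Your sign also comes from one setting and is being read in another, where it may have company. Antibody staining is your pink colour, and switching to a native gel is your hormone treatment, though no common mechanism is implied. If the uppermost band is a lookalike, you would announce abundant large complexes where there may be none.

That band is probably non-specific. We don't know what it is, but it can persist at full strength in knockout cells, and it fades with lighter loading. Please compare knockout and wild type at 25 and 60 µg. Check that the antagonist BD-1047, given to cells at 2 µM for three hours, transfers signal from the lower protomer region to the middle oligomer region. Provided both vanish in the knockout, report the middle as a fraction of those two alone.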